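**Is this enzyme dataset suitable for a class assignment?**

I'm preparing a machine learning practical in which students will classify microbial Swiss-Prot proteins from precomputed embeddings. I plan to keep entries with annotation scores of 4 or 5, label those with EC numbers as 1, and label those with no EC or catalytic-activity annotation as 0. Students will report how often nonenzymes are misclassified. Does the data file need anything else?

The standard exercise treats every 0 as a true nonenzyme, which your filter doesn't establish. Only about 60% of those entries will have support for a noncatalytic role. Around one in twenty will have explicit catalytic annotations in current records, a tenth will have suggestive ones, and the remainder will be unclear. High annotation scores only describe completeness.

Add a grade column before running any model. Build it from current names, families, EC and reaction annotations, catalytic Gene Ontology terms and caution statements. Order the rules so that inhibitors, pseudoenzymes and noncatalytic subunits aren't promoted by their names. Use four values:

- "Enzyme" means that catalysis is explicitly annotated.
- "Likely enzyme" means that it is strongly suggested.
- "Nonenzyme" means that a noncatalytic role is supported, with no catalytic evidence.
- "Uncertain" means that evidence is lacking or conflicting.

Have students report counts and mean probabilities by grade, plus the held-out fraction flagged with and without the first two. A material decrease reveals reliance on doubtful labels, although the lower value isn't a corrected rate. Award the marks for describing the overall result as positive calls among proteins lacking enzyme annotation.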